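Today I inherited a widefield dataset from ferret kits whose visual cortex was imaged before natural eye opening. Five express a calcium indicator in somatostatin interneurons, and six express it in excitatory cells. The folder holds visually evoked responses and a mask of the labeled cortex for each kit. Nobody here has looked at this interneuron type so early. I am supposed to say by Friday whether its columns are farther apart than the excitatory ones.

These maps arise by correlating one pixel's responses with all the others and discarding whatever lies outside the mask. If the interneurons all respond together, that leaves a flat shelf with a sharp edge. A wavelet can latch onto the edge and return a believable, often long, wavelength. I could end up announcing wider columns after measuring only the labeled area.

I'll start by looking for recurring patches, with the filter kept wide at 0.05–3.2 mm so that I don't manufacture them. Correlation should fall and rise again with distance if there are modules. A steady decline would suggest widespread activity.

Next I'll fit Morlet wavelets over a seed grid, with k = 7, 24 orientations and 0.005 mm steps. Ferret columns repeat at roughly 0.8 mm, so my range must bracket that. Averaging the best local wavelengths gives one number per kit.

Then comes the step that decides everything. I'll replace the contents of each kit's mask with a constant and rerun exactly the same fit. Should our code subtract the mean, I'll use a smooth, nonrepeating falloff with matched noise. For each cell type, I'll test real against control values, paired by kit, and record both alongside the confidence interval of the difference.

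The interneuron masks might simply be too small, so I'll also lay them over clearly modular maps. If the spacing survives, they are adequate.

On Friday I can compare spacings only if both cell types have repeating patches and separate from their controls. For one that fails, my answer is that spacing could not be established. Modules might still be hidden, coincide with the control value or appear in spontaneous activity. I would then request two-photon data to compare pairs under 100 µm apart with pairs at 300–400 µm. Strong correlations in both would point to widespread coactivation.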